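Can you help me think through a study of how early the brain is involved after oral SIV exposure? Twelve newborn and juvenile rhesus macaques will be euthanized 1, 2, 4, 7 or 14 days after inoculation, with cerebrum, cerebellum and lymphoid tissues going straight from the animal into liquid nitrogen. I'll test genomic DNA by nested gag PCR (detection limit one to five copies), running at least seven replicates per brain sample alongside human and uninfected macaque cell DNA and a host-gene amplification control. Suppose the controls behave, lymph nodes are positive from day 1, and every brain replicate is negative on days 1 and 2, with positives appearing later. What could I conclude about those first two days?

Because the brains are frozen without perfusion, they will still contain blood, and an assay this sensitive could detect a few infected cells passing through the vessels. That could only add positives, however, and your day 1 and 2 samples have none. It bears on whether the later signals represent true tissue infection, but it cannot explain the early negatives.

You could conclude that SIV DNA was undetectable in the sampled cerebrum and cerebellum during the first two days, when the virus had already reached lymph nodes. The host-gene control shows that the brain DNA was amplifiable, the positive nodes show that infection had taken, and seven or more replicates make it unlikely that you repeatedly missed template present at a few copies per reaction. This supports lymphoid spread preceding detectable brain involvement.

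Report the number of animals at each time point and the amount of DNA screened. For scale, seven reactions of 1 µg each would cover roughly a million cells, putting your detection limit at around a few copies per million cells in those samples.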